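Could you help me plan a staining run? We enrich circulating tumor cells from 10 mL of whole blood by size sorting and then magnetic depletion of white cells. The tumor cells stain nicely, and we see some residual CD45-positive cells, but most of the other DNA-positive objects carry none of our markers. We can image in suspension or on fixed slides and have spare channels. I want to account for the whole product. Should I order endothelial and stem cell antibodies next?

Order fluorescent concanavalin A first. Your largest background class may be bare nuclei, which are big enough to travel with nucleated cells but have no surface antigens for beads or lineage antibodies to recognize. They can approach half the background, with erythroblasts far behind. Concanavalin A makes them visible by binding mannose-containing glycans of the nuclear envelope.

1. Build a panel containing the lectin, DRAQ5, your tumor markers, CD45/CD16, glycophorin A and CD41. Capture brightfield images as well.

2. Titrate the lectin on intact cells and on nuclei you have isolated deliberately, then place the threshold between them. This matters because cell surfaces can also bind it, and permeabilization opens up internal membranes. For your slides, try staining before fixation and make sure the populations remain distinct afterward.

3. Select DNA-positive events and remove those with tumor markers. What remains is your background total.

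4. Assign an event only when one of the four classifying stains is positive and the other three are below threshold. Concanavalin A gives bare nuclei, CD45/CD16 gives leukocytes, and glycophorin A gives erythroblasts. Megakaryocytes need an unbroken CD41 outline and matching morphology. Dots of CD41 are attached platelets and should not decide the class. Leave other patterns unclassified.

5. Divide each count by your 10 mL input for its concentration, and by the background total for its share.

6. Check that the scored nuclei have no cytoplasm in brightfield, and put healthy blood through the same procedure. The four classes can cover more than 90% of background. If yours cover much less, troubleshoot stains and thresholds before buying antibodies for rarer lineages.

Treat these proportions as provisional, since the evidence is limited and your size cutoff or depletion efficiency could change them. You will not learn which cells released the nuclei or whether processing did it, and marker-negative tumor cells could still be in the unclassified group.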